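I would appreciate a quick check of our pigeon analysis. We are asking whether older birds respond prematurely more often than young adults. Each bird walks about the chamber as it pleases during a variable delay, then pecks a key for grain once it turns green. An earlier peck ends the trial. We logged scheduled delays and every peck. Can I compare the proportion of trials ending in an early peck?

Yes, use that proportion. It can understate impulsive action in tasks requiring a held position, where animals may pull away and return without finishing a response. Your pigeons wait wherever they like, so there are no interrupted holds to recover.

For each bird and delay, divide trials ending in an early peck by trials started. Test age, delay and their interaction, accounting for repeated measurements. Check completed trials and response latencies in case older birds are slower or less motivated, then report the age effect on premature pecking with its confidence interval.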